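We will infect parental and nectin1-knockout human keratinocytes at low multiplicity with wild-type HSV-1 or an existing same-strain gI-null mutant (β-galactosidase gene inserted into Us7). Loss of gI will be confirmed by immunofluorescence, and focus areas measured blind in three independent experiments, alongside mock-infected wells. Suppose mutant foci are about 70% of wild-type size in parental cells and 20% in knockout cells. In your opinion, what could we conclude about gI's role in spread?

The proportional defect is much larger without nectin1, which invites the reading that gI matters most when the main receptor is missing. Poor initial entry into knockout cells does not readily explain this. It should chiefly reduce the number of foci, and you are comparing the two viruses within each line.

The harder question is whether gI is the only relevant difference between the viruses. Us7 lies immediately downstream of Us6, which encodes gD, and their transcripts share a 3′ end. A β-galactosidase insertion in Us7 therefore also alters the gD message and could change how much gD is made. That matters here because gD is the receptor-binding protein. A modest shortfall might barely affect spread through nectin1, yet severely limit spread through a less effective alternative such as HVEM. This would give the same 70% and 20% pattern. I can't tell whether gD is reduced in your mutant, but the effect need not be large, and gI staining would not reveal it.

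Also, gI works in a complex with gE and supports its maturation and trafficking. Even a clean deletion would therefore implicate the gE/gI complex without establishing an independent function for gI.

You could conclude that this mutant's spread is disproportionately impaired without nectin1. A greater need for gE/gI is plausible, given its known role at cell junctions, but you cannot yet assign the difference to gI. Compare gD and gE levels between the viruses at matched infection, normalized to a capsid protein. Then supply gI in trans in the knockout cells, or test a Us7 stop-codon mutant that preserves the transcripts. A revertant would exclude distant mutations, but would repair gI and any effect on gD together. If gD is normal and gI alone restores focus size, you can conclude that gI is especially important for nectin1-independent spread.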